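**Core idea.** A number with two contributors cannot tell you which one made it large.

In visual search, learning is scored by how much less a distractor slows people when it appears in a familiar place. Highly distractible people have more slowing to lose, so they can look like superior learners.

In choice tasks, exploration is scored as picking the lower-valued option. After rewards switch, that option is usually the old favourite, so people with stubborn habits look adventurous. In both tasks, an unwanted contributor takes the name of the intended one.

**Apply it**

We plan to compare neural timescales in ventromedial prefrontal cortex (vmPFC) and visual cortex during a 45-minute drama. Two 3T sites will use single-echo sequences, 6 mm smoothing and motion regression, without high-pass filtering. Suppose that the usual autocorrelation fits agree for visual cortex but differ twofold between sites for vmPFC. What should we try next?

The things compared are recorded with unequal fidelity, and if fidelity affects the score, it will pass for biology. Here it is indexed by temporal signal-to-noise ratio (tSNR), which suffers near the sinuses.

| Score | Intended meaning | Other contributor |
|---|---|---|
| Reduced slowing | Learning | Distractibility |
| Lower-value choices | Exploration | Habit |
| Decay time | Neural persistence | Probably slow noise |

Low-tSNR vmPFC voxels can have longer autocorrelations despite motion regression, exaggerating the region's apparent slowness. That direction comes from observation, and reports conflict, so it needs checking at both sites.

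**What to do**

- Divide each voxel's pre-denoising mean by its temporal standard deviation, and plot decay time against this tSNR.
- See whether vmPFC remains slower than visual cortex among voxels of matched tSNR. Trust that ordering above the number of seconds.
- Regress out tSNR within each site, then correlate the residual vmPFC maps to test whether any structure beyond signal quality replicates.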